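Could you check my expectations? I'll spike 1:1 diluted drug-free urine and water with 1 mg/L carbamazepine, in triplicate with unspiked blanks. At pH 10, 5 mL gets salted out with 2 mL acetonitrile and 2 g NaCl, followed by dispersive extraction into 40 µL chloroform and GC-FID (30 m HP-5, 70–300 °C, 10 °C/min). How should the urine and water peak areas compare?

Let's begin with what dispersive microextraction relies on in clean water: a neutral analyte that prefers the organic phase, a reproducible droplet, and little else under the peak. Carbamazepine is neutral at pH 10 and moderately lipophilic. Normal urine has little protein to bind it, and 2 g of NaCl in 5 mL essentially saturates both samples, swamping their original salt difference. We should therefore get similar partitioning and phase volumes.

Could urine compounds be counted as drug by the FID? We have 5 µg of carbamazepine going into a few tens of microlitres, so even partial recovery gives us roughly tens of nanograms per microlitre. An interferent would need several nanograms per microlitre at the same retention time to matter. Urea and creatinine extract poorly, and urinary acids are ionized at pH 10. Caffeine will extract, but elutes well before carbamazepine on this column. Substantial overlap is unlikely, and our unspiked urine would show it directly.

We also rely on the analyte surviving the inlet. Carbamazepine can partly decompose to iminostilbene, and urine residues can change that loss or mask adsorptive sites in the liner. Blanks cannot reveal this. However, we have diluted urine, two partitioning steps and a fairly large injected amount, so with a clean, deactivated liner we would expect similar losses from both extracts. Comparing the earlier iminostilbene peak with the parent peak in the chromatograms we already have will show whether breakdown differs.

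We should expect comparable carbamazepine areas, with urine roughly within 10 to 20% of water and perhaps slightly lower. The urine traces will have extra peaks, but the blank should be essentially clear at the drug's retention time. Because we spike after dilution, both samples contain 1 mg/L and no factor of two enters the comparison.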